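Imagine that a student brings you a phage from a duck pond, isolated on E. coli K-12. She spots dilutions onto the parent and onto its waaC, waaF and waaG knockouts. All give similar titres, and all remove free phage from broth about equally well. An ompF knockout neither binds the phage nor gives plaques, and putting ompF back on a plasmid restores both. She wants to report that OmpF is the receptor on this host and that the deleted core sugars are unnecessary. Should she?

Yes, she should. We distrust sensitive core mutants when their parent carries O-antigen, because shortening the core also strips off that coat and may uncover a protein the phage could not otherwise reach. But her parent is K-12, which makes no O-antigen to begin with. Her deletions had no coat to remove, so she can compare them directly with the parent. Binding and plating survive the loss of those sugars, disappear without OmpF, and return with complementation. She can write up her conclusion for K-12 as it stands.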